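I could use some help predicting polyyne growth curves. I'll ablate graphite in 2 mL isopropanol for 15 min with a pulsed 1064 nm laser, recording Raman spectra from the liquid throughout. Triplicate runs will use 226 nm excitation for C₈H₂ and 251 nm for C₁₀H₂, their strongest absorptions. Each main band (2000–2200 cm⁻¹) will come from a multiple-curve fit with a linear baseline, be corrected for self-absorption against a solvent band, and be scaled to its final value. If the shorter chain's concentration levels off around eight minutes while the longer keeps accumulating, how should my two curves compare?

Each chain forms near the ablation plume, mixes into the 2 mL and may later be destroyed or converted. Raman scattering follows the resulting net concentration. The ultraviolet probe could add some photolysis, but at low power it samples a small volume that ablation keeps mixing, so serious local depletion is unlikely.

The next question is whether the light belongs to the chosen chain, since the liquid also contains other polyynes and hydrocarbons. Resonance enhances the selected chain by orders of magnitude, and most byproducts have no band at 2000–2200 cm⁻¹. C₁₀H₂ does have a weaker vibronic absorption near 226 nm and may appear in that spectrum. However, its main band lies near 2120 cm⁻¹, roughly 50 cm⁻¹ below that of C₈H₂, so the multiple-curve fit should separate them. Its continued growth should not be mistaken for growth of the shorter chain.

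On the way in and out, light is absorbed by the accumulating products, which could make raw intensities flatten or fall while concentration still rises. The solvent band shares the same excitation loss and sampling volume, so the ratio removes most of this, along with losses from bubbles and particles. The two bands emerge a few nanometres apart, leaving some difference in reabsorption. That could tilt a curve, but would have to be large and coincidentally timed to erase the contrast between a plateau and sustained growth.

The corrected curves should therefore show the real difference. The C₈H₂ curve should reach about one near eight minutes and stay roughly level, while the C₁₀H₂ curve should lie below it and keep climbing, reaching one only at 15 minutes. If its growth is roughly linear, it will be around 0.5 to 0.6 at eight minutes. They meet at the end because of the scaling, which preserves their shapes but says nothing about relative yields.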